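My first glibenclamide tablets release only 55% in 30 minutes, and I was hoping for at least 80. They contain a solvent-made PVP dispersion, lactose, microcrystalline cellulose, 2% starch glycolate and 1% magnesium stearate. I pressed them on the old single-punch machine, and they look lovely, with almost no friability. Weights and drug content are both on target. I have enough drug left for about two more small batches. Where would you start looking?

I'd start with disintegration. PVP is a strong binder that gels when wet, and your very low friability suggests hard tablets that 2% starch glycolate can't open.

Before using more drug, time their disintegration and run dissolution on a gently crushed tablet. If crushing restores release, the first cause below is your answer. Otherwise, look at the others.

1. The tablet opens too slowly. Use 5% crospovidone instead and press more lightly, aiming for disintegration within five minutes and friability below 1%.
2. Stearate is hindering wetting. Cut it to 0.5%, added last and blended for two minutes.
3. The dispersion is coarse or partly crystalline. Sieve it below 250 µm and check it by polarised microscopy or XRD. If you find crystals, remake it at about 1:5 drug to PVP from a clear solution, evaporating quickly.
4. The medium is limiting release. Glibenclamide solubility depends strongly on pH, so suspect this if the curve plateaus near 55%, and repeat in pH 7.4 phosphate buffer.

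Unless those checks point elsewhere, put the crospovidone, lower stearate and sieving into one batch, and press it at two or three hardnesses. Keep the last batch for confirmation or, if release is still slow, for depositing the drug and PVP solution directly onto the fillers, which spreads the polymer thinly.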